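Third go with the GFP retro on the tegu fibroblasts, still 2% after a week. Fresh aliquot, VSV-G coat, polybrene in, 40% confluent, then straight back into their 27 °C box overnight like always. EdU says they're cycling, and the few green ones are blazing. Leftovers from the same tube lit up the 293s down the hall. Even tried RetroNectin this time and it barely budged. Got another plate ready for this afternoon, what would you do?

I'd warm them to 37 °C for the infection only. Your virus works, the cells cycle and the positives are bright, so my bet is that 27 °C is too cool for the vector, probably because its enzymes work best at mammalian temperatures.

- Split today's cells across separate plates at 27, 32 and 37 °C for 12 to 20 hours with virus, then change the medium and return them to 27 °C. Tegus bask into the mid-thirties, so one warm night should be fine, but include virus-free wells to check tolerance.
- Keep the dose and polybrene the same, prewarm the medium and compare GFP and growth after five to seven days. With only one plate, use 37 °C for about 16 hours. If the cells suffer, shorten the exposure or use 32 °C next time.

If warmth doesn't help, suspect a species block to the retrovirus and try a VSV-G lentivirus or piggyBac. Keep your 2% growing meanwhile, since cells that bright should sort easily.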